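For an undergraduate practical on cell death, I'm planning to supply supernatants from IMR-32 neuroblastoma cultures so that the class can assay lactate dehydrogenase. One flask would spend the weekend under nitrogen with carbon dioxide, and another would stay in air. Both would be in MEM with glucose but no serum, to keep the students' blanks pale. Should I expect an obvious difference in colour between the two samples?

I might get hardly any difference. In another neuroblastoma line, SK-N-SH, cells given glucose but no serum stay largely unharmed through three days of hypoxia, whereas serum-fed cells start leaking enzyme at two. Results vary among labs, so for IMR-32 this is a risk I need to check. I'll rehearse with and without 10% serum in both atmospheres, using a blank and a lysed maximum for each condition. The class will get serum-fed samples unless the serum-free flasks show clear injury over their air control that is at least as large.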